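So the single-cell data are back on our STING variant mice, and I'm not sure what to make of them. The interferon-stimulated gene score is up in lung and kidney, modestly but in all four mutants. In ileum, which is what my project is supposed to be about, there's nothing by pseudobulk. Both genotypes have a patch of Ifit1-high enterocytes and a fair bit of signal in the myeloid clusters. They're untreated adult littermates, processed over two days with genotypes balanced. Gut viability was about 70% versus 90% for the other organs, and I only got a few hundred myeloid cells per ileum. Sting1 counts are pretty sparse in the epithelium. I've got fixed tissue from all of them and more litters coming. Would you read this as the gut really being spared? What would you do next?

I wouldn't call it spared yet. My best bet is that microbiota-driven interferon in both genotypes is hiding a modest increase. Patches of Ifit1-high enterocytes are typical of the normal interferon-lambda response to commensals. You may also have lost activated cells during dissociation, and four mice with so few myeloid cells give little power. The epithelium could truly express too little STING to respond, but sparse counts can't establish that.

I'd go in this order:

1. Compare scores per mouse within matched cell types across organs. If wild-type gut macrophages already score as high as mutant lung macrophages, masking looks likely.
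2. Run RNAscope for Ifit1 and Sting1 on your fixed ileum, with epithelial and myeloid markers and lung as a positive control. Score between the patches too. A clear difference here points to dissociation or sampling.
3. Give about six mice per genotype two weeks of broad-spectrum antibiotics, alongside untreated groups, and confirm depletion by 16S qPCR. Measure Ifit1, Isg15 and Oasl2 in snap-frozen ileum, avoiding Peyer's patches. If wild types fall and mutants stay up, the background was masking it.
4. If both fall, compare organoids and sorted gut myeloid cells, untreated and across a DMXAA titration, to test whether they can respond at all.

I'd believe sparing if the genotypes still match in intact tissue with the background lowered, while lung stays elevated.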